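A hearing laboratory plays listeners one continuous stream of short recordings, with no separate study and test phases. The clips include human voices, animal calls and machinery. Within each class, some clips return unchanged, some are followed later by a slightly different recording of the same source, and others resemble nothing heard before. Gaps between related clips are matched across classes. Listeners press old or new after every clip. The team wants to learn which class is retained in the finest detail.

Call exact repeats targets, variants lures, and unrelated first presentations foils. In a simplified model, a lure brings its original to mind with probability r. Given retrieval, the listener notices the change with probability c.

There are then three outcomes: a detected change, with probability rc; a missed change, with probability r(1 − c); and no retrieval, with probability 1 − r. Two keys merge the first and last:

P(new | lure) = rc + (1 − r).

This reaches one both with perfect memory and with none. If targets are retrieved with probability t, subtracting their "new" rate leaves rc + (t − r). Retrieval failure still contributes whenever variants are weaker reminders than repeats, and differences in that gap can reverse the ranking of classes. The procedure follows from this.

1. Give each outcome its own key. Tell every listener to use "old" for identical clips, "similar" for clips resembling an earlier one, and "new" for entirely new clips. This step matters most.
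2. Keep foils in every class, because listeners sometimes say "similar" without retrieving anything. Foils estimate that tendency, g.
3. Compute P(similar | lure) − P(similar | foil) per listener and class. In the model, this is rc + (1 − r)g − g = r(c − g). It is zero without retrieval and close to rc when guessing is rare.
4. Compare classes on this index with a repeated-measures analysis.
5. Compute recognition separately as P(old | target) − P(old | foil).
6. Give P(new | lure) − P(new | target) for reference only. Ignoring guesses, it now equals t − r, which contains no change detection.
7. Tabulate all responses. Excess "old" answers to lures suggest confusion, excess "new" answers suggest retrieval failure, and frequent "similar" answers to targets suggest uncertainty.

The supporting evidence concerns pictures, so use that table to check a pilot with sounds. These indices describe behavior and do not directly measure neural pattern separation.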